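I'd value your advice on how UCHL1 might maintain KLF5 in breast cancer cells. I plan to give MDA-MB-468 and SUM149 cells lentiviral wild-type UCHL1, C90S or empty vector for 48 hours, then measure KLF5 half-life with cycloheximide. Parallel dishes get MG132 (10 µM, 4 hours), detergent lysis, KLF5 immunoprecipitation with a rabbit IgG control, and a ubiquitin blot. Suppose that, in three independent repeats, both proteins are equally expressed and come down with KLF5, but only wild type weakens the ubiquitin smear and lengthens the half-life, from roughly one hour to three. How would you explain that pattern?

I'll start with the rates. Moving from a one-hour to a three-hour half-life cuts the degradation constant from about 0.7 to 0.23 per hour, which should roughly triple KLF5 if synthesis is unchanged. A chase of four to six hours can resolve that. Could cycloheximide exhaust UCHL1 meanwhile? It is generally long-lived, and losing it would shrink the difference anyway.

Next I wonder whether ubiquitin runs short. Four hours of MG132 covers about four normal KLF5 half-lives, enough to accumulate conjugates, but it also draws down free ubiquitin. UCHL1 binds and preserves ubiquitin monomers, so it could alter that supply. Yet C90S still binds ubiquitin, and better recycling by wild type should, if anything, strengthen the smear. Supply is therefore an unlikely explanation for a weaker one.

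I also consider the detergent lysate, where deubiquitinases have hours to keep working and ubiquitinated partners can come down with KLF5. Either could distort the smear appreciably, and IgG would reveal neither. But neither can lengthen a half-life measured in separate, intact cells. For the smear to be wholly misleading, I would need an artefact that happens to match an independent stabilisation with the same dependence on Cys90, which seems less likely than one shared cause.

My reading is that UCHL1 associates with KLF5 and uses its catalytic activity to reduce KLF5 ubiquitination, slowing proteasomal degradation. C90S associates equally well but fails to protect, so binding alone is insufficient. I would stop short of claiming direct cleavage, because UCHL1's narrow active site favours small ubiquitin adducts and it could act through another regulator. To settle that, I would confirm the smear after hot SDS lysis with N-ethylmaleimide, normalised to recovered KLF5, then test purified wild type and C90S on ubiquitinated KLF5.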